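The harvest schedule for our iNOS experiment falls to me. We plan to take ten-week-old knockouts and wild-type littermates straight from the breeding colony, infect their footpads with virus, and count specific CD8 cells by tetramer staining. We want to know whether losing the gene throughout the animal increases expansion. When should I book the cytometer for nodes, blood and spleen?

Before booking, I should ask whether this deletion removes anything else that sets the count, because two losses can easily be read as one. Mutating a bacterial small RNA to break one target contact, for instance, can silently break another. In iNOS-deficient chimera hosts, nodes can fail to trap lymphocytes, making expansion seem reduced.

That failure arises when deficiency is combined with irradiation. Our mice come directly from the colony, and intact knockouts' nodes swell normally, so the ordinary comparison stands.

I will book node harvests for day 4, before effectors leave, and a second cohort's blood and spleen for days 6 to 8, adjusting to our virus's timing.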